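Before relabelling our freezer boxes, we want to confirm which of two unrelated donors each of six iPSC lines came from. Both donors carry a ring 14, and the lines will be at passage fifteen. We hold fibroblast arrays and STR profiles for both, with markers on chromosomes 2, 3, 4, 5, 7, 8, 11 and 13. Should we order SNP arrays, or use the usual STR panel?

You would be comparing much-divided cells with a record of their ancestors, which misleads whenever the trait compared has changed in between. Your rings may well have changed. In iPSCs they can lose segments or be replaced by a second normal homologue, probably following sister chromatid exchange. For a dosage question, neither donor arrays nor banding would do, and you would have to measure each line at the passage studied.

But you're asking whose cells these are, and none of your markers lies on chromosome 14. A line could lose its entire ring and keep every allele in the panel, so the match would come out the same. Use the usual STR panel, and assign each line by its fibroblast profile.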